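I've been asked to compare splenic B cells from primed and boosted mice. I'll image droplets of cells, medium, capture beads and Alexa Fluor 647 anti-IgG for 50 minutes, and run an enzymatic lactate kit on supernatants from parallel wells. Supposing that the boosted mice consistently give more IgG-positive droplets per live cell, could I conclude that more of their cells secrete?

Two assays on living cells make me wonder whether one could spoil the other's reporter. If that happened more in one group, I'd be comparing differently filtered samples. This very pairing can do it: B cells enclosed with the lactate reagents can wipe out the dye's signal, probably through oxidation, at a frequency that depends on immunization.

But cell, kit and dye have to meet. My kit goes only into harvested supernatant, and droplets holding B cells without it keep an essentially steady signal.

So yes, I could draw that conclusion. I'll calculate bead-to-droplet ratios as usual, apply the same detection threshold to both groups, and compare the fractions of detectable secretors with each mouse as one replicate.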